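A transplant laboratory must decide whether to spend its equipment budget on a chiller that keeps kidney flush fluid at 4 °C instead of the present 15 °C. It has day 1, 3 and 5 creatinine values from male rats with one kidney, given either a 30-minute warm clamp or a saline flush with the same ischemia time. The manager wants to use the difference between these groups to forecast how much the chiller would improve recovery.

The forecast depends on what each creatinine value contains. Let B be the mean after sham surgery, I the increase from warm ischemia, and V the increase from opening and repairing the vessels. Let F(f,T) be the further change from flushing with fluid f at temperature T. The group means are then:

Clamp only = B + I

Repair without flush = B + I + V

Flushed = B + I + V + F(f,T)

The manager's difference equals V + F(saline,15). It contains no comparison of flush temperatures, so it cannot value the chiller.

Nor must F be negative. At 30 minutes, I is small and short-lived, leaving little for cooling to save. Saline replaces buffered blood with unbuffered salt as sodium pumps fail, which plausibly promotes swelling. Saline-flushed kidneys can consequently suffer worse and longer than warm, blood-filled ones.

The chiller's benefit is F(f,15) − F(f,4), which depends on the fluid. Expect little with saline, which harms similarly at both temperatures. Histidine-tryptophan-ketoglutarate (HTK) preservation solution causes less injury and works best at 4 °C. Changing the fluid therefore comes first.

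The evidence is sparse, excludes actual transplantation, and is inconsistent across laboratories, so check locally before buying.

1. Run saline and HTK at both temperatures, plus sham, clamp-only and repair-only groups, matching ischemia times.
2. Pilot the day 1 difference of interest, d, and standard deviation, s. For 80% power at two-sided α = 0.05, n = 2(1.96 + 0.84)²(s/d)². With a small-sample correction, use about 16(s/d)² + 1 per group, plus losses.
3. Measure creatinine and urea at baseline and on days 1, 3 and 5, and score necrosis on those postoperative days. Confirm normal shams and clamp-only recovery beginning by day 3.
4. Subtract HTK from saline at each temperature. B, I and V cancel, leaving the fluid effect.
5. Subtract HTK at 4 °C from HTK at 15 °C. Base the purchase on that difference and its confidence interval.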